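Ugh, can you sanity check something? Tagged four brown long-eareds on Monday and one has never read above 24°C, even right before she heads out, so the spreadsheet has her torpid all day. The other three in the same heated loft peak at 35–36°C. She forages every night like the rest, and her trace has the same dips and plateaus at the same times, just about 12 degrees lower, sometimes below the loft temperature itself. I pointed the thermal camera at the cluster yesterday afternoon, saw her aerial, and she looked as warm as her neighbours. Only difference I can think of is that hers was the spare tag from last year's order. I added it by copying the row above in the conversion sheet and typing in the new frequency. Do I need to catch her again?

No, leave her be. Copying that row almost certainly gave her another tag's calibration. Each tag has its own pulse rate curve, and the thermal image and readings below loft temperature both point to a conversion error.

Find the spare's calibration sheet from last year, or ask the manufacturer using its serial number. Enter those coefficients, check the formula points to her row, and reconvert her raw pulse intervals. She should peak near 35–36°C. Don't just add 12 degrees, as the curves can differ in shape.

If the sheet is lost or she still reads oddly (tags can drift in storage), collect the tag when it drops and calibrate it in a water bath at 5°C steps from 10 to 40°C while the battery lasts. Until then, leave her out of the torpor totals.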